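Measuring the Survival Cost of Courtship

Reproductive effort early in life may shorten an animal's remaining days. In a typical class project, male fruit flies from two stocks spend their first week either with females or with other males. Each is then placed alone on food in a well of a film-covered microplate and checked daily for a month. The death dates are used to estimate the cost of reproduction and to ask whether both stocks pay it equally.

Such an estimate is meaningful only if the container contributes few deaths of its own. Students usually worry that the medium will dry, and so they choose wide wells and leave them for a week. The more serious problem seems to be the reverse, as moisture collects on the well surfaces in drops that can trap a fly. One stock may be unaffected while the other loses many males, obscuring the cost being measured. Widening the wells does not prevent these losses and may increase them among older males.

Schedule a plate replacement every second or third day for all four groups, since this is what helps susceptible stocks. Use 96-well plates with about 170 µL of cooled, surface-dry medium per well. Pass each male by aspirator through a cross cut in the film, into the matching position on the new plate.

Few strains have been examined, and the link to moisture is inferred. Check your own plates by noting whether each dead male is wet and whether deaths per living fly repeatedly peak just before a replacement.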